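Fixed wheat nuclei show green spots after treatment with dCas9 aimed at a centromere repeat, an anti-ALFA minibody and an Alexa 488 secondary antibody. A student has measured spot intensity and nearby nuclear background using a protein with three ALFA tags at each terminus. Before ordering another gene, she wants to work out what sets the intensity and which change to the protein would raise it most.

Each bound dCas9 displays tags, tags recruit minibodies, and minibodies recruit fluorescent antibodies. Thus, signal above background ≈ bound proteins × tags per protein × fluorescence per tag. Between three and twelve tags, the other factors together stay roughly constant, so six per terminus gives about 12/6 = 2 times her present signal. Short linkers leave the product measurably unchanged. Extrapolating to twelve per terminus fails, because labelling falls and background rises, possibly through impaired dCas9. She should order six per terminus and, since the relationship has little testing behind it, verify the gain at matched protein concentrations.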